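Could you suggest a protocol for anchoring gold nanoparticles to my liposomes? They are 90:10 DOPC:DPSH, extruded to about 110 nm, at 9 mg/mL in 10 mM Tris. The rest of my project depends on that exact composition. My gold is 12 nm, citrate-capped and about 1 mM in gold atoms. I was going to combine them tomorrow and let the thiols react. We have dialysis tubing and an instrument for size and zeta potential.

Make the liposomes temporarily positive before they meet the gold. The phosphate on DPSH leaves them negative, so in your buffer they will repel citrate particles and the thiols will have little chance to react. Acid lets you overcome this without adding another lipid.

1. Record the starting size and zeta potential.
2. Titrate the liposomes with 1 M HCl until zeta potential is positive, possibly near pH 2. Never acidify the colloid by itself, as it clumps within minutes.
3. Add 200 µL of liposomes to 440 µL of stirring gold, delivering 50 µL every three minutes.
4. Stir for two hours, dialyze overnight against cold Tris, and check that the pH has recovered. The gold stays attached once the acid is gone.
5. Compare with both starting materials. Expect a Z-average some 15–45 nm above the bare liposomes, polydispersity around 0.2 or lower, and neither free gold nor aggregate peaks. Final zeta potential cannot confirm success here.

Treat the ratio as provisional and reduce the gold if aggregates appear. Evidence that the linkage is covalent remains indirect.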